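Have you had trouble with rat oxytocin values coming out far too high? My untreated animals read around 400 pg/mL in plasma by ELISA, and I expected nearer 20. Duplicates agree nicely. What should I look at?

The likeliest cause is assaying unextracted plasma. Oxytocin ELISAs commonly read hundreds of pg/mL that way because plasma proteins and other components interfere, whereas values near 20 generally come from extracted samples. Both duplicates share the interference, so they still agree.

To check, split a plasma pool and run it with and without C18 extraction. Typically, you mix plasma with an equal volume of 0.1% TFA, spin, load onto a conditioned cartridge, wash, elute with acidified acetonitrile, dry and reconstitute in assay buffer. Taking 1 mL down to 250 µL helps, since true baselines sit near the bottom of many curves. Spike another aliquot with about 100 pg/mL before extraction. A large fall with good spike recovery confirms interference.

If you already extract, check the calculation and standards next. An overlooked concentration factor or degraded standard inflates every result, so make fresh standards and run an extracted buffer blank to catch solvent residue.

Real release during collection comes third, since restraint, some anaesthetics and blood loss raise oxytocin. Sample quickly into chilled EDTA tubes with aprotinin, spin cold and store at -80°C.

If values stay high, send a few samples to a lab with a validated extraction radioimmunoassay. Don't rescale your existing numbers, because extracted and unextracted values often correlate poorly.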